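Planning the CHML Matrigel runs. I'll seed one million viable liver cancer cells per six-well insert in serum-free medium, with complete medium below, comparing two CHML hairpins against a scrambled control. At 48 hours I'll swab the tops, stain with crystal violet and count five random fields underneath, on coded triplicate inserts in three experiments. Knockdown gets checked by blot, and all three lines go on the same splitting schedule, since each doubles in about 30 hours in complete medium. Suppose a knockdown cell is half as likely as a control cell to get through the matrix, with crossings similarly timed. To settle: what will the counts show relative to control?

I picture a cell landing on the Matrigel after detachment. It spends its first hours attaching among close neighbours, without serum of its own but with serum diffusing up from below. It then works through the matrix, squeezes through a pore and spreads underneath. The gradient fades over time, but all three lines experience that, and a stably expressed hairpin keeps working throughout.

Once underneath, the cell is in complete medium and can divide, so I'm counting descendants too. Could growth create or hide the difference? Forty-eight hours allows at most about 1.6 doublings, or threefold expansion, and realistically less after the crossing delay. But all three lines double in about 30 hours and cross at similar times, so that multiplier cancels. Erasing a twofold difference would take a whole extra doubling in the knockdowns, which those rates don't support.

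Would a late arrival find room? A million cells on roughly 4.5 square centimetres makes the top crowded, but typically only a minority get through Matrigel. If, roughly, 5% crossed and doubled once, I'd have about 220 cells per square millimetre underneath, well below confluence. Compression of the difference would need controls approaching a continuous sheet, which would be obvious on staining.

I expect each effective CHML hairpin to give about half the scrambled control's count per field. Division will raise the absolute counts similarly in all groups, leaving a ratio near 0.5 that reflects reduced passage through the matrix.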